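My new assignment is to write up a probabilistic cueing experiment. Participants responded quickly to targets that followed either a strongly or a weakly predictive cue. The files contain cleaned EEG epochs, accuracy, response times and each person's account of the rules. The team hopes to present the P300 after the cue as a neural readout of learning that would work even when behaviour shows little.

Most people would begin by subtracting the weak-cue average from the strong-cue average. I'll calculate that too, but only as a reference. The enhancement may arise only when someone actually prepares, so a cautious person who understands everything could look like a non-learner.

I'll take parieto-occipital amplitude at 300–600 ms on correct trials, confirm that this precedes the target, and split by phase and awareness. To fix behaviour, I'll give every weak-cue trial an unused strong-cue partner from the same person, with response times within 5, 10 or 15 ms in separate runs, and average strong minus weak. To fix the cue, I'll compute fast minus slow from the outer thirds of strong-cue trials. Intervals will come from resampling participants.

If only the speed contrast reproduces my reference, I'll describe proactive cue use and rely on people's accounts for knowledge. A matched difference at all three tolerances would suggest sensitivity beyond speed. Published findings conflict, so I have to check, including whether my intervals leave room for a small knowledge signal.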